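Ten minutes on the roots of Medicago, a clover relative, is enough to destroy about half a dose of the chitin fragment CO8. Root enzymes chop it up, making the plant seem insensitive, so researchers add an inhibitor beforehand.

Blood in citrate tubes has its own clock. On a rotating mixer, platelets gradually clump, and after a few hours a healthy count can look low. The mechanisms differ, but in each case what gets measured has drifted from what went in.

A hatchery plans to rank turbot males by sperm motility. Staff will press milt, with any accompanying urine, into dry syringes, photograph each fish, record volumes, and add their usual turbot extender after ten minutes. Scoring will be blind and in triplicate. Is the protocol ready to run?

Those ten minutes leave living cells beside something that may alter them, and such changes accumulate. Urine could act as the root enzymes do, with motility slipping away like countable platelets. Good males might rank poorly merely for releasing more urine.

In Senegalese sole, even a few undiluted minutes cost motility and storage life, probably because urine activates sperm early. For this turbot protocol, that is a suspicion to test first. Preload a syringe with extender, taking the sole ratio of four times the expected milt volume as a starting point, and draw milt directly in, urine and all. Collect both ways from each male, alternating the order, and compare motility immediately and after chilled storage. If preloading wins, adopt it before ranking anyone.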